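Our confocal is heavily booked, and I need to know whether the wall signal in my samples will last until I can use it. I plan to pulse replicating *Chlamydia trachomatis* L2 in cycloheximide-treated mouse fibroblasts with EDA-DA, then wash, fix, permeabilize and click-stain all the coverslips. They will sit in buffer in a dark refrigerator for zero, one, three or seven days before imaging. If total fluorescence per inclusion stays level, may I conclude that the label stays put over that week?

Yes, a level total will mean that your staining holds up for that week under those conditions.

Flat EDA-DA curves are ambiguous when the bacteria are alive during the waiting period. Living chlamydiae retain usable label after a wash and can build it into peptidoglycan, so judging wall stability in them calls for parallel incubations with and without an MreB inhibitor. Your clock starts after fixation and staining. Fixed bacteria make no peptidoglycan, so they cannot replace any signal that is lost, and an inhibitor would have no synthesis to stop.

Run it as a normal storage test. Stain the coverslips in one batch and assign several to each day, imaging each only once so that bleaching does not look like deterioration. Hold laser power, detector gain and stack spacing constant, and check the instrument with fluorescent reference beads at each session. Subtract background, then compare total fluorescence per inclusion with the day-zero value. Book the microscope for any day within the span over which the signal and ring appearance hold steady.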